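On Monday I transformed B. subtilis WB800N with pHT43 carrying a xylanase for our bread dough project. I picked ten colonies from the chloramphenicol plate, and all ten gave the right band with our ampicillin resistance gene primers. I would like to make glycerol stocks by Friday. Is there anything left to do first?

Confirm free plasmid before freezing anything. Miniprep the candidates and untransformed WB800N after lysozyme treatment (1 mg/mL, 37 °C, 30 minutes). Compare uncut and digested DNA with your original construct, keeping clones whose free plasmid and full fragment pattern are absent from the host.

Your primers amplify the host too. WB800 and WB800N carry a chromosomal pBR322 derivative containing bla, the ColE1 origin, part of tetA, and cat (disrupted by neo in WB800N). By recombining there, pHT43 can confer resistance without remaining a plasmid. If you can switch strains, KO7 avoids both problems.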